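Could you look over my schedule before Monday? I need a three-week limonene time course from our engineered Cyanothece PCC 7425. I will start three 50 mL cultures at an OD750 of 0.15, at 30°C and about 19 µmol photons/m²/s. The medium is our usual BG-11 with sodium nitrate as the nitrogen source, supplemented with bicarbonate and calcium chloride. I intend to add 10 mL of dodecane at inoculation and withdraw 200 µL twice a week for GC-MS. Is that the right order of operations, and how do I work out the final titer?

The limonene recovered in an overlay depends both on how much is trapped and on how well the cells grow beneath the solvent, and that tolerance can change with the medium. In this strain, trouble arises when dilute cultures on urea receive dodecane at inoculation. The lost growth then costs more product than early trapping saves, so it helps to wait about 72 hours.

Your cultures grow on nitrate, where 20% dodecane barely affects this strain. There is no demonstrated reason to delay, so go ahead as planned.

1. Prepare your usual nitrate medium. Suitable levels are 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Inoculate the three flasks at an OD750 of 0.15 and add 10 mL of dodecane to each straight away.
3. Grow them at your stated temperature and light level, leaving the overlay on throughout.
4. At each sampling, let the layers separate and withdraw your 200 µL from the top. Measure it against limonene standards in dodecane, and record concentration times sample volume as the mass removed. Read OD750 from the aqueous layer.
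5. At harvest, measure the remaining overlay volume and its limonene concentration.
6. Multiply those two values, add the mass removed in all earlier samples, and divide by the culture volume of 0.050 L. With masses in milligrams, this gives mg/L.
7. Report the mean and spread of the three titers.

Expect roughly 0.6–1.0 mg/L over two to three weeks. Take care with the sampling record, because leaving out the withdrawn limonene will make your titer read low.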